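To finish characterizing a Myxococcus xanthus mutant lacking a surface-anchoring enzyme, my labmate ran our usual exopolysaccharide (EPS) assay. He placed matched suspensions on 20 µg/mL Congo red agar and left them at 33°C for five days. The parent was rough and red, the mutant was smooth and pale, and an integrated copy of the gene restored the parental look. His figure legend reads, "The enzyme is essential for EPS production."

That legend goes beyond the evidence. An anchoring defect may weaken the envelope enough for Congo red to restrict growth, producing this appearance with EPS intact. Matching the suspensions controls only the starting cell number, and the integrated gene would restore resistance along with everything else.

Before revising it, he should count survivors. Triplicate tenfold dilution series on 1.5% agar, with and without dye, give each strain's plating efficiency: CFU/mL on dye divided by CFU/mL without, where CFU means colony-forming units. Even a full-looking spot can conceal substantial killing.

Alongside these, he should spot all three strains and an EPS-deficient control on 0.5% agar with either calcofluor white (50 µg/mL) or trypan blue (20 µg/mL), checking for similar growth and a poorly stained control.

If only Congo red survival is abnormal, the legend should report dye sensitivity and no detectable EPS defect, allowing that plates miss modest changes. Comparing vancomycin and rifampin susceptibility with ampicillin would then probe outer membrane leakiness. If both other stains are weak, he can report reduced EPS, with or without sensitivity.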